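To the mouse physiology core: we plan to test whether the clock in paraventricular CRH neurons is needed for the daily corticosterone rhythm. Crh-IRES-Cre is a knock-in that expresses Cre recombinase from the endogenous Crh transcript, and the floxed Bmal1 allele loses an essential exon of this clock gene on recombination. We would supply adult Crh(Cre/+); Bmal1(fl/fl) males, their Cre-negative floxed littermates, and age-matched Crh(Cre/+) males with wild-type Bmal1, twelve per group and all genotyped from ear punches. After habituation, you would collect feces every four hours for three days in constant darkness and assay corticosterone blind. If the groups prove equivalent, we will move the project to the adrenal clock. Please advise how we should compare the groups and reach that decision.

Since your decision rests on finding no difference, we have traced how a normal fecal rhythm could appear even if this clock matters. Cre must remove Bmal1 from the relevant neurons, that loss must alter secretion, and the alteration must survive into the pellets.

Your design handles several alternatives. Darkness removes direct driving by light, the Cre-only males cover effects of the knock-in, and blinding protects the assay. Fecal measurements are delayed and smoothed by the gut, so subtle changes could escape, but clear rhythms in controls would support detecting a major loss. Drift between animals can be handled by fitting each mouse separately.

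The first step has no such support. Ear punches establish inheritance, not deletion in the hypothalamus. Recombination efficiency varies between floxed alleles, so even this driver's good performance with reporters would not show that both Bmal1 copies are lost. A remaining population of rhythmic CRH neurons might sustain the hormone rhythm, because the pituitary and adrenal amplify their output. We do not know that deletion will be incomplete, but if it were, you could obtain convincing equivalence and leave the right project.

Please therefore let us collect the brains afterward, at one circadian time when BMAL1 is readily detected in controls. We would count BMAL1-positive nuclei among paraventricular neurons identified by Crh RNA, blind to genotype. Bulk tissue would not serve, because neighboring cells retain the gene.

For the comparison, we would estimate each animal's amplitude, mean and phase, and compare mutants with each control group. Agree on an equivalence margin beforehand, perhaps 25% for amplitude, and require the 90% confidence intervals to fall inside it. A nonsignificant difference alone would be inconclusive with twelve mice per group.

Move to the adrenal only if equivalence accompanies loss of BMAL1 from nearly all of these neurons. We would then be reasonably confident that their clock is dispensable for the rhythm over these three days. If many retain the protein, improve the deletion first, because the hypothesis will not yet have been tested.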